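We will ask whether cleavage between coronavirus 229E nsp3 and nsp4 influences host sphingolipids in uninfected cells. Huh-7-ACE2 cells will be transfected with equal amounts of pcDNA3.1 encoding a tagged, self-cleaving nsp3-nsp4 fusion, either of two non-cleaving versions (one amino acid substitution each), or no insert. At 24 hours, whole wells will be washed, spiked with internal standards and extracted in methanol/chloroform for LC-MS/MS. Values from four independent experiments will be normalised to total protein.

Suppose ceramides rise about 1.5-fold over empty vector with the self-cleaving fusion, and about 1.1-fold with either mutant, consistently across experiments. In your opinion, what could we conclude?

Methanol/chloroform extraction was developed on animal tissues, and relies on lipids being held in non-covalent assemblies that solvent can disrupt. Huh-7 cells meet that condition, even if nsp3 and nsp4 fold their endoplasmic reticulum into paired membranes or vesicles. Construct-specific ceramide recovery is therefore unlikely, and suitable internal standards cover subsequent losses.

Reading a bulk extract as a per-cell value also assumes a fairly uniform population, which a transiently transfected well is not. Could the mutants simply have reached fewer cells? The increases over empty vector are 50% and 10%, so equally active proteins would require roughly a fivefold difference in delivery, such as 50% of cells against 10%. These plasmids have the same size, backbone and promoter and are used in equal amounts. Preparation quality can cause modest differences, but a fivefold deficit in both mutants is implausible. Untransfected cells mainly dilute the effect, making the rise in expressing cells probably larger than 1.5-fold.

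A substitution could also destabilise the protein or, if it inactivates the papain-like protease, remove activities besides nsp3-nsp4 cleavage. Agreement between two different mutants makes their shared cleavage defect the simpler explanation, particularly if one alters only the cleavage site. An immunoblot for the tag would document both abundance and processing.

The reasonable conclusion is that nsp3-nsp4 expression is sufficient to raise ceramides in these cells without infection, and that most of the rise depends on cleavage between the two proteins. The residual 1.1-fold change is too small to interpret confidently. The result leaves open whether the ceramide comes from new synthesis, sphingomyelin hydrolysis or slower turnover, and whether it accumulates in the remodelled membranes.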